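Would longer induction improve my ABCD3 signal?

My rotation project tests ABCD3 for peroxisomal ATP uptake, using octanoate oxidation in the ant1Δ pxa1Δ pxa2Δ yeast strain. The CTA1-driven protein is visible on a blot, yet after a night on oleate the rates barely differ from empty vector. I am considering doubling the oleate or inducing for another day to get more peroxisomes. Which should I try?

Best answer: Take the oleate out instead. Cells convert it into oleoyl-CoA, an ABCD3 substrate that appears to compete with ATP, so adding more is unlikely to help. Grow your construct and empty vector overnight at 28°C in medium with 2% ethanol, omitting fatty acids and the oleate ester Tween 80. Then wash the cells and compare octanoate oxidation as usual. You will have sufficient β-oxidation without maximal induction. The competition hasn't been shown with purified protein, but you can check whether adding oleate to parallel cultures reduces the gain over vector.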